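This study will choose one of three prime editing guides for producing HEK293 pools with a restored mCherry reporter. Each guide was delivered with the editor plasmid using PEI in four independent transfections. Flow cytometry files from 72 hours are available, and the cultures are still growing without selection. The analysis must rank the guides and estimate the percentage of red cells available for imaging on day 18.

**Primary outcome.** Yield will be the red fraction after it stabilizes, with readings every three days through day 18 and beyond if necessary. Projecting a plateau from 72 hours would probably overstate it. Even a permanent, harmless edit can lose ground, apparently because heavily transfected cells suffer most from delivery.

**Comparisons.** Guides will be ranked on matching days. Each culture's retention will be its late fraction divided by its 72-hour fraction. We will assume no fixed loss, because the supporting evidence is narrow and the mechanism is inferred.

**Controls.** Sorted red cells will be rested, then combined equally with recovered negatives or, in parallel, parental cells. Ratios will be recorded at three-day intervals for twelve days. Constant mixtures beside declining original cultures will point to delivery. Silencing will be assessed with and without selection for a reporter-linked marker.

**Contingency.** Low yield will prompt a comparison of milder reagents, judged at late time points. Failing that, we will integrate the guide and a CAG-driven editor with P2A-linked puromycin resistance, avoiding CMV, and select continuously. Weak editing after a week will trigger an editor expression check before any guide redesign.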